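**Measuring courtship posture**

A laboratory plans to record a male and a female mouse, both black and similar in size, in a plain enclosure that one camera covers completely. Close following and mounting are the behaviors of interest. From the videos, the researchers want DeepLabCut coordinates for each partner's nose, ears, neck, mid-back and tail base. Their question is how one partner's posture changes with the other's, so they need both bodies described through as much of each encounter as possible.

When similar animals overlap, multi-animal DeepLabCut leaves keypoints out. For a pair that remains in view, more correct points can be recovered by drawing verified identities onto the video and treating both partners as a single animal with two sets of parts.

**Establish the baseline.** Reserve contact scenes from training and label them by hand. Evaluate the multi-animal tracker with this formula:

score = correct points ÷ all true points.

Using predicted points as the denominator ignores omissions, and shrinks or conceals the difference between trackers. Tabulate misplacements and identity errors separately. A tracker that already performs adequately during contact should be kept. Where missing points dominate, continue as follows.

**Prepare the video.** Track all six landmarks in multi-animal mode, because track stitching can fail with only two. Correct every identity swap. Then draw two of the tracked points on each mouse, for example in blue for the male and red for the female.

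**Train the second model.** Create a single-animal project using EfficientNet_b0, with twelve body parts such as `blue_neck` and `red_neck`. Let the markers guide labeling, and estimate any landmark concealed by the partner. Both training and prediction use marked video. Enlarge the training set in rounds of about 200 frames until held-out accuracy levels off.

**Interpret the output.** About nine points in ten are correct in videos that contributed training frames. The advantage extends to held-out clips, although that figure should not be assumed for them. No points will be missing, but misplaced ones sometimes become more common, and confusion between partners does not always decline. An absent mouse also receives coordinates, so delete any predicted before it is introduced.

**Choose a tracker.** The benefit is established for small groups of black mice in DeepLabCut 2.2.3, and later versions, new pairs and new sessions require checking. Score both models on the reserved encounters, and adopt the marked workflow when it places more points correctly with a level of misplacement that the posture analysis can bear.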